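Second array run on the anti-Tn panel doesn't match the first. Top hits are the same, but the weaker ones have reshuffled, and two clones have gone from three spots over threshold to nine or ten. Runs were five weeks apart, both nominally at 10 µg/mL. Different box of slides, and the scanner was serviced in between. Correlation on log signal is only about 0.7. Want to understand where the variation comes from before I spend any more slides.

My best bet is that a change in scanner gain or slide background has moved borderline spots across the threshold. The top hits agree, and a log correlation of 0.7 isn't alarming if most features are near background.

I can check this without using slides. I'll compare laser and PMT settings, grid alignment, control spots and backgrounds, then plot run two against run one for each clone, using only unsaturated spots clearly above background in either run. A common offset across clones would suggest gain or detection, which I can normalize. The same glycans shifting for every clone would suggest printing, so I'll check the lot numbers too.

If only those two clones have changed, I should suspect their samples. Extra hits that are Tn-related and were just under threshold before would fit a higher effective concentration. Unrelated hits would suggest aggregation during storage or leakage from a neighboring well. Freezing and thawing IgG in plain PBS can add hits on sticky spots such as dinitrophenylated BSA, even with normal SEC. I'll check the well map, storage buffer and freeze-thaw history, spin the stocks, and remeasure A280.

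If it's still unclear, I'll spend one slide on those two clones and a stable one, comparing used and untouched aliquots (never frozen, if possible) at 1 and 10 µg/mL and scanning at two gains. If freezing is responsible, I'll make fresh stocks and add 0.2 M trehalose or 1% BSA before freezing single-use aliquots. Meanwhile, I'll count only hits seen in both runs, and from now on I'll use one print lot and put a reference antibody on every slide.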